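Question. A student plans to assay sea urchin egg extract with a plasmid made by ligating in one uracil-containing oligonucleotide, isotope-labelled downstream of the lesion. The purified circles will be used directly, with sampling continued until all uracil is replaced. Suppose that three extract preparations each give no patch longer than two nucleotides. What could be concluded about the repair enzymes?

Model answer. Stopping too early is not the explanation, since repair is followed to completion.

However, every preparation is tested on material with the same manufactured shape. A boundary imposed by the substrate repeats just as faithfully as one built into an enzyme.

The shape here is the relaxed circle produced by ligation. Frog egg extract shows this very cutoff on relaxed plasmids, although about two-thirds of its patches are longer on supercoiled ones, probably because repair proteins assemble differently. Sea urchin enzymes might be similarly underestimated, but that is only a suspicion.

The student may conclude only that downstream replacement is short on this relaxed sequence. To go further, she should compare mock-treated plasmid with plasmid given gyrase and ATP for about three hours at 37°C, repurifying both and confirming topology on a chloroquine gel. Longer patches would rule out an intrinsic limit. If none appear, she should still test a lower-GC sequence and upstream labels before proposing one.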